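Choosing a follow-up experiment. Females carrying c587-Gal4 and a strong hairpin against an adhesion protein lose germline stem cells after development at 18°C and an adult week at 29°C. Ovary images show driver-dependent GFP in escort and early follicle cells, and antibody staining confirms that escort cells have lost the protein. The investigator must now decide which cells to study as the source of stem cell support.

Keep cap cells among the candidates. Gal4-driven RNAi can deplete cells that show no GFP, and c587 should be expected to reach cap cells even after 18°C rearing. Because the evidence is qualitative and covers few proteins, check your own target. Locate cap cells by PZ1444, shape and position, then divide their background-subtracted staining by that of control cap cells on the same schedule. If it is reduced, the defect could arise in cap cells, escort cells or both. Separate these with another driver or cell-specific rescue, also verified by staining.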